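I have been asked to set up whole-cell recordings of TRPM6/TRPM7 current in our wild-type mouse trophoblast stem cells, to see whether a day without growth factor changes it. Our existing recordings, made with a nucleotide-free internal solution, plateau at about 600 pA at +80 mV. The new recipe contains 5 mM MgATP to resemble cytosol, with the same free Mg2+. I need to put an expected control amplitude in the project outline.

I can't carry over the 600 pA. Overexpressed TRPM6/TRPM7 is reportedly insensitive to MgATP, but native TRPM6 only shifts the IC50 from about 1.5 to 3.2 mM. Matching free Mg2+ won't prevent this inhibition.

I'll use I = I0 / (1 + ([MgATP]/3.2)^1.8), with MgATP in mM and I0 as my nucleotide-free amplitude. At 5 mM, that leaves about 30%, so I'll write down roughly 180 pA. If I need more signal, 2 mM should preserve about 70%. These are fitted estimates, so I'll check by alternating the old and new solutions before fixing cell numbers.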